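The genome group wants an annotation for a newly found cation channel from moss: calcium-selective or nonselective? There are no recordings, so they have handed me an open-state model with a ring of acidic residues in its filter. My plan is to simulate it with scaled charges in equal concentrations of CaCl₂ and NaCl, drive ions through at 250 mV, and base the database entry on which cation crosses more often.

If I got equal counts at 250 mV, I couldn't tell an unselective channel from a selective one driven too hard. Simulated CaV1 goes from a calcium preference of tens to one at 100 mV to roughly none at 200 mV, and TRPV simulations show a similar loss. My own hunch is that the field loosens the bound calcium that keeps sodium out. The moss channel may tolerate more voltage or less, so I have to check it directly.

I'll run the same mixture at 250 mV and at 80 mV, calculating each as scaling factor × input field × box height. A check at 200 mV wouldn't do, since both runs might have lost the preference. I'll extend the trajectories until each Ca²⁺:Na⁺ ratio has a confidence interval narrow enough to separate the two annotations.

If 80 mV is clearly more selective, I'll use that ratio, which may well still understate the preference. I'll enter "predicted nonselective" only if the 80 mV interval also sits tightly around one.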